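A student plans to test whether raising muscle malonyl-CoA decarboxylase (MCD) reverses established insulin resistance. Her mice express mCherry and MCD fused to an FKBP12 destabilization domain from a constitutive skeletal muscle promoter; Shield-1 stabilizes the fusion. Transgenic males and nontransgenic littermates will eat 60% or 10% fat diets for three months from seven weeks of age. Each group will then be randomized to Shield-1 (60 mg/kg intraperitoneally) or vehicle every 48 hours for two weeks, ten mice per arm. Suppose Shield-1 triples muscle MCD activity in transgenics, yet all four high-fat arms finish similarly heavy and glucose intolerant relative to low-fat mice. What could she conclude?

Destabilization domains can leave some residual protein, so the transgenics might have had extra MCD throughout the three months of feeding. Had this or the transgene itself appreciably altered disease development, however, vehicle-treated transgenics should differ from vehicle-treated nontransgenic littermates, and they are similarly heavy and glucose intolerant. Randomization within genotype also means that both transgenic arms share any earlier exposure. The low-fat comparison confirms that the diet worked, and the activity measurement confirms induction, yet Shield-1 gave no advantage over vehicle. She can conclude that tripling muscle MCD activity for two weeks is not sufficient to appreciably reverse established diet-induced obesity or glucose intolerance in these male mice.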